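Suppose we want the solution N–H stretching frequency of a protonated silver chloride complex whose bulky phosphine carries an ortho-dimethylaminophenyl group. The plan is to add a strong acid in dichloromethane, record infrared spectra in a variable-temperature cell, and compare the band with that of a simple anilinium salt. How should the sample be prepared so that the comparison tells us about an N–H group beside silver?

An infrared band reports on whichever species the acid creates, so begin with the proton's two possible destinations.

If it goes to nitrogen, phosphorus can keep its bond to silver. If it goes to phosphorus, it takes the lone pair that held the metal. For at least one complex of this description, cold HCl gives the first outcome and triflic acid gives the second, even when chilled. Simply choosing a very strong acid can therefore produce a spectrum of metal-free ligand.

It follows that the acid to start with is HCl. Add 1 equiv, as a 4 M dioxane solution, to 10 mg of complex in CD₂Cl₂ at −70 °C.

An N–H band alone cannot establish that silver is attached, so check by NMR between −70 and −50 °C. You need an N–H resonance together with a new, silver-split signal in the proton-decoupled ³¹P spectrum.

Finally, the product is reported to decay slowly above −50 °C, which sets the limit for handling. Transfer the verified solution cold into a precooled cell, and record it at −70 °C against an HCl/dioxane blank in the same solvent.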